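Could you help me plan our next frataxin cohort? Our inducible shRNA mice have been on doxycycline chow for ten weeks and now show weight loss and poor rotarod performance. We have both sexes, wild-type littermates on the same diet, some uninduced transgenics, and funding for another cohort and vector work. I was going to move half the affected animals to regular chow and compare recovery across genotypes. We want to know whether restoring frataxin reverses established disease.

Restore frataxin while the mice are still eating doxycycline. The drug inhibits mitochondrial translation, and deficient animals may suffer at a dose their littermates tolerate. Regular chow could therefore help only the knockdown mice even if little frataxin returned, and your genotype comparison would look exactly like rescue.

1. Build a frataxin cDNA with silent changes that prevent shRNA recognition. Choose an AAV that reaches the affected cells, including the relevant neurons.

2. Use your current mice to pilot several doses, aiming for nearly normal protein in target tissues. Always assay the heart. An intravenous dose high enough to correct the brain can push cardiac frataxin to tens of times normal and be fatal, while lower doses may do little. Change the capsid or route if no dose works.

3. When the next cohort develops deficits, randomize mice to frataxin or empty vector, balancing performance and sex. Leave their doxycycline unchanged, and declare this your primary comparison.

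4. Include a withdrawal arm, wild types on doxycycline and uninduced transgenics. Inject some healthy mice with the frataxin vector to expose toxicity.

5. Record weight and rotarod performance for about twelve weeks. Collect nervous tissue, heart and muscle from subsets at baseline, in early recovery and at the finish. Measure frataxin, a downstream marker such as succinate dehydrogenase activity, and neuron numbers. Protein can stay low for months after withdrawal, and liver is a poor guide to other organs.

6. Read a benefit over empty vector as support for frataxin rescue. If mice improve only off the drug, especially before protein rises, doxycycline probably contributes. Before interpreting a failed rescue, look for missed cells, overexpression damage and neurons lost before treatment.

The evidence for this drug sensitivity is thin, other labs' findings are mixed, and small protein gains might be enough. Check by giving doxycycline to mice whose deficiency has another cause. This plan cannot guarantee rescue, and if you only need to show that the induced syndrome is reversible, your diet switch will do.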